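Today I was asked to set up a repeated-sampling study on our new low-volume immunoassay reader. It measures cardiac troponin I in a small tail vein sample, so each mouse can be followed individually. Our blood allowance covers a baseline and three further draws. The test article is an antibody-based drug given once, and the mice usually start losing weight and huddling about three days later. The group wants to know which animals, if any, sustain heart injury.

Troponin in blood reflects recent leakage, so it can be high in a lively mouse and normal in the same mouse once it is sick, with the damage still there. Following individuals on a better reader does not change that. If I spent my draws on peak exposure, first signs and necropsy, I could get a flat line from an injured animal.

I will therefore take the baseline, then sample at 6–8, 24 and 48 hours. If I must lose one, it will be the 6–8 hour draw. I want both later ones because some labs find the rise over after 36 hours and others still see it at 48. With evidence that mixed, I should inspect the curves from my first few mice before committing the rest.

Vehicle mice will get identical draws, so that repeated handling cannot masquerade as a drug effect. I cannot rely on paraffin sections to reveal whatever I miss, since they may look normal. I will keep glutaraldehyde-fixed heart for electron microscopy and describe any negative animal as negative at those hours only.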